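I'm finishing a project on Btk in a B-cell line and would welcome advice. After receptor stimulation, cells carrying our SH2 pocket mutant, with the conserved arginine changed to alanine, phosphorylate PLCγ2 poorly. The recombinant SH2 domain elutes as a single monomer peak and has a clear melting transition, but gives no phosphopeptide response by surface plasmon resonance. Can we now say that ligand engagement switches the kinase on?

You need another check first. Btk's SH2 domain also promotes activation by contacting the kinase domain, and a folded pocket mutant could have that surface disturbed. This has little direct precedent, so test it.

List the contact residues from an active-state model. Then run ¹H-¹⁵N HSQC spectra on ¹⁵N-labelled wild-type and mutant domains, both without peptide, matching buffer, temperature and concentration. Using backbone assignments, compute Δδ = √[ΔδH² + (0.14 × ΔδN)²] per residue. Plot on the model any missing peaks and any shifts roughly two standard deviations above the near-stationary background.

If only the pocket changes, a selective binding defect is plausible. If the contact surface changes too, screen other substitutions or try stimulating purified wild-type Btk with ligand. Separately, assay an SH2 interface mutant that retains normal peptide affinity, to learn whether losing the contact is enough to lower activity.

Interface shifts may merely reflect the missing charge, but they would limit your claim to this: activity requires an intact pocket, which appears coupled to the interface.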